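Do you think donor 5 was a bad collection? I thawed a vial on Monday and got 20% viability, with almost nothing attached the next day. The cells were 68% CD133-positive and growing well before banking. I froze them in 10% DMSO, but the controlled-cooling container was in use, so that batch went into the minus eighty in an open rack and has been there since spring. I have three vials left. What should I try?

No, good growth and 68% CD133 argue against a bad collection. Uncontrolled cooling in the open rack is the likeliest cause, compounded by months at minus eighty. Move the remaining vials on dry ice to vapour-phase nitrogen to prevent further decline.

They probably share the damage, so first rehearse on a properly frozen vial from another donor. If that also does badly, check your thaw, medium and coating. Then try one donor 5 vial:

- Thaw quickly at 37°C, add about 10 mL of warm medium dropwise, and spin at 200 to 300 g for five minutes.
- Resuspend gently in complete medium with fresh EGF and FGF2, plus 10 µM Y-27632 for the first 24 to 48 hours.
- Plate on fresh laminin at about 100,000 live cells per cm², even if that means one small well.
- Next day, move any floating cells to a second coated well, then half-feed every two days for two weeks.

Keep Monday's plate if you still have it, as a few survivors can recover. If the retry is too sparse, pool the last two vials, and ask whether anyone holds an earlier passage.

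Once they grow, recheck CD133, SOX2 and ideally karyotype, since you've selected a small population. Rebank at 1°C per minute and transfer to nitrogen the next day.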